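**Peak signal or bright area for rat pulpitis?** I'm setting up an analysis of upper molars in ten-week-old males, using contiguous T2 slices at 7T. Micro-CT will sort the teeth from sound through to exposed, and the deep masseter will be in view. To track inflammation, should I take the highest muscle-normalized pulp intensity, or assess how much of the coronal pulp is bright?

**Best answer:** Your choice is between the height of a signal and its reach, and it depends on what is there before disease starts. A normal hot spot can set the height by itself, leaving that measure blind to changes around it.

Young rat molars have such a spot in the pulp horn. Peak values therefore tend to overlap for sound, moderate and deep unexposed lesions, and you would underestimate progression. Exposed pulps happen to read lower, so your worst teeth could rank as the healthiest.

Go with extent. Horn-only brightness is almost universal in sound teeth and similar under moderate caries, so report it as indistinguishable from normal. Advancing inflammation shows as brightness reaching further through the coronal pulp on neighboring slices. For a number, try the fraction above a masseter-normalized threshold, taking both the threshold and the normal range from your sound teeth. That measure is unvalidated, so check it against held-out sound teeth and matched histology. Finally, give a focal dark zone around an exposure its own severe category, because it can shrink the bright fraction just where inflammation is greatest.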